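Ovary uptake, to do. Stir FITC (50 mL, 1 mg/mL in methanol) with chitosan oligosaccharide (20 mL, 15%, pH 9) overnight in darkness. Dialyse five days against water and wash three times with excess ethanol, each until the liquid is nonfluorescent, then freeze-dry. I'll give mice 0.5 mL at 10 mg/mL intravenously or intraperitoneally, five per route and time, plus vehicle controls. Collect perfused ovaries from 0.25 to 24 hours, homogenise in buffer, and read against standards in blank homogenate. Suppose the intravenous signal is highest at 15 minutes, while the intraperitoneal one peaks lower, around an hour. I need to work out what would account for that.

At pH 9, FITC reacts with the oligosaccharide's amino groups to form stable thiourea bonds, so ovarian fluorescence reports how much label has arrived. Perfusion removes most of what is merely in the blood.

Could leftover free dye account for the signal? I am using 50 mg of FITC, about 0.13 mmol, against 3 g of oligosaccharide, which carries roughly 15 mmol of amine. That hundredfold excess favours coupling. Unreacted or hydrolysed dye is small and ethanol-soluble, and it faces five days of dialysis and three ethanol washes, both taken to a nonfluorescent endpoint. Any remaining trace should be far too small to shape the curves.

The routes explain the pattern. Intravenous injection puts the whole 5 mg into the circulation at once, giving the steepest gradient into the well-perfused ovary at the start. Levels then fall as the material redistributes and is cleared, largely through the kidneys. Since 15 minutes is my first sample, the true maximum could be earlier.

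The intraperitoneal dose must first be absorbed, much of it through the portal circulation and liver. Clearance proceeds during absorption, so the peak is lower and later, occurring at about an hour when ovarian entry and loss balance. A lower peak need not mean lower total exposure, so I will compare the routes by area under the curve from 0.25 to 24 hours.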